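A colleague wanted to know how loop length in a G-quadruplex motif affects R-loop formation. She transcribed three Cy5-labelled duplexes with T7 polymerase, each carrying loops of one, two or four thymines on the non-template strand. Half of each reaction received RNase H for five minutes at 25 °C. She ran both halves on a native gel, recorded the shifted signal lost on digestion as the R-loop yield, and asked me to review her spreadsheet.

The yields need recalculating. An R-loop whose displaced strand folds into a stable quadruplex (G4) can partly survive mild digestion, and subtraction discards every survivor. Resistance tends to rise as loops shorten, so her one-thymine construct is probably undercounted most.

She should use the undigested lanes, where two shifted bands are expected. The faster R-loop contains a DNA G4, and the slower contains a DNA:RNA hybrid G4.

R-loop % = 100 × (faster + slower) / total lane DNA signal.

Three controls should support those assignments. Replacing GTP with 1 mM ITP plus 4 mM GMP should abolish both bands. Using 7-deaza-GTP plus GMP should abolish only the slower. Untranscribed DNA, cooled from 95 °C at 1 °C per minute in 100 mM KCl and 40% PEG-200, marks where G4 alone runs. Any band that matches this marker or persists with ITP needs further evidence before being counted.

Laboratories disagree about this resistance, so she should also run digestion time courses at 25 °C and 37 °C beside the marker.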